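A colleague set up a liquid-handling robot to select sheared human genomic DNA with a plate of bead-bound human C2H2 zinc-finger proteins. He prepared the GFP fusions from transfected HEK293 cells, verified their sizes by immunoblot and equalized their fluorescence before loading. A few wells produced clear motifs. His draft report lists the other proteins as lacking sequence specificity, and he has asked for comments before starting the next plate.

Using human cells and approving the protein by blot is standard practice, but neither ensures that an array will select DNA. Lysate leaves most such proteins without motifs, and automation or a genomic library does not remove that problem. He should remake the panel by wheat germ transcription-translation, which can be expected to succeed about half the time, roughly triple the lysate rate. He should accept preparations on reproducible motif enrichment and reserve lysate for rescue. Some proteins may truly lack specificity, but for now his negatives should read "no motif obtained."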